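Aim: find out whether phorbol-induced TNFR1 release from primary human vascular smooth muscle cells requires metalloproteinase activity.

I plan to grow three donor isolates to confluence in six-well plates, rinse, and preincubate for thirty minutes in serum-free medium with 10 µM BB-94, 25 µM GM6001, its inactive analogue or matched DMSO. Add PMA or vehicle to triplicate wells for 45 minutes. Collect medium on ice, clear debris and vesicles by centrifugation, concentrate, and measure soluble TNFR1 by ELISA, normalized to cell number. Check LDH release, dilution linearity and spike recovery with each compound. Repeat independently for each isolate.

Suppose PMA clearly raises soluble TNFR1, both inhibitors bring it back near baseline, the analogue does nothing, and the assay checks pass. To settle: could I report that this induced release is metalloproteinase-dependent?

Lower soluble TNFR1 in the inhibitor wells could mean less release, but it could also mean poorer detection. Concentrating the medium might carry compounds into the ELISA or lose some receptor. Spike recovery and dilution linearity with each compound argue against interference, and a shared processing loss would hardly single out both active inhibitors while sparing the analogue. Matched DMSO accounts for the solvent.

PMA-treated cells might also release receptor by routes that resting cells use less, including membrane damage and vesicles carrying full-length TNFR1. The LDH check makes substantial damage unlikely. Centrifugation may leave some small vesicles, depending on the force used, and an ELISA would not necessarily distinguish their receptor from the cleaved form. However, release that was independent of metalloproteinases should persist with the inhibitors. A return to near baseline leaves little room for such a route in the induced increase, even if it contributes to basal release. Differences in proliferation or new receptor synthesis are unlikely to explain much within 45 minutes.

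Off-target drug action is the remaining concern. BB-94 and GM6001 are both hydroxamates, so they are not wholly independent tests. Nevertheless, their shared chemistry targets the catalytic zinc of metalloproteinases, the concentrations are conventional for intact cells, and the inactive analogue argues against a nonspecific effect of the scaffold. Neither would be expected to block protein kinase C directly. Their breadth prevents identification of the enzyme, so ADAM17 remains a plausible candidate, but the proposed statement names no enzyme and does not claim direct cleavage.

Given the stated results across the three isolates, the release can be reported as metalloproteinase-dependent, and the work can go ahead as planned. The risk that toxicity, vesicles or assay interference would produce this whole pattern appears low. Confidence is high for the conclusion as framed, which concerns the PMA-induced increase in TNFR1 release from these cells under these culture conditions.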